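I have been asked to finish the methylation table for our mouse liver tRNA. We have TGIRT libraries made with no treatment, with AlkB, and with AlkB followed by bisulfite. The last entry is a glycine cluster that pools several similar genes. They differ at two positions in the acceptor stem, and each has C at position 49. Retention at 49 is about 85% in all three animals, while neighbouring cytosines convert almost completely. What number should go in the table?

Pooling would worry me if some expressed members encoded U at the site being scored. A modified uridine, typically acp3U around position 20, can survive AlkB and read as C after TGIRT, imitating methylation. Here, though, every gene has C at 49, so no uridine-bearing member can contribute false C reads or dilute the signal. The acceptor-stem differences do not change that. Position 49 is an established m5C site, and the surrounding conversion is good. I will calculate C/(C+T) as usual and enter about 85% m5C, without a mixture correction.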